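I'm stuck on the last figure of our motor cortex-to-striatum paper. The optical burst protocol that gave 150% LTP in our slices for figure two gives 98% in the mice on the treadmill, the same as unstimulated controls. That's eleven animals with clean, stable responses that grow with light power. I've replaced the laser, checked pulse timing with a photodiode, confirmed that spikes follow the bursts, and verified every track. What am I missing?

Your 98% is probably real. Bursts that potentiate slices work in some awake preparations and do almost nothing in others, so each needs its own test. Your checks establish delivery. Corticostriatal LTP also needs NMDA receptor activation and suitable neuromodulation, so look at what helped in your slices, such as picrotoxin, low magnesium or postsynaptic depolarization.

1. The cells may not depolarize enough. In vivo, your bursts also recruit strong feedforward inhibition. If figure two used a GABA blocker or low magnesium, repeat a few slices without the blocker and with about 1.2 mM calcium and 1 mM magnesium. If LTP disappears, try pairing the bursts in vivo with striatal depolarization or thalamic input.

2. Dopamine may not arrive at the right time. It works best within about two seconds after the input, which running doesn't guarantee. Follow each train with an unexpected reward, or stimulate nigral dopamine neurons for tighter control.

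3. Running may prevent or reverse the change, and treadmill training may already have strengthened these synapses. Induce during quiet rest, leave the belt off afterward, and compare responses in the same behavioral state.

4. Your readout may hide it. If you patched in slices but record fields in vivo, you're now averaging D1 and D2 cells, which can change in opposite directions. Separating them takes identified cells. Check too that test pulses evoke only about half the maximal response.

I'd start with the slice comparison, which takes a few days, while retesting your existing mice at rest with and without reward. Counterbalance the order, leave several days between sessions, and record for an hour after induction.

If neither helps, screen other protocols against test pulses alone to confirm the response can change. If your opsin follows it, include 60 Hz for five minutes in cortex. That can strongly depress orbitofrontal input to striatum, but check whether it does in your pathway. You can also deliver your bursts in vivo and then measure AMPA/NMDA ratios in identified cells against shams. If that's also flat, report it. Eleven well-verified animals make a credible case that the slice protocol is insufficient during behavior.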